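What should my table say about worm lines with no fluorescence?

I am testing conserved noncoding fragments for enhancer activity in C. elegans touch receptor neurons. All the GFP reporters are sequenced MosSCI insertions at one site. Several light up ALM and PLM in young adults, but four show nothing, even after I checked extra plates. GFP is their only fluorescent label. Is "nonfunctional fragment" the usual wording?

First establish that those four strains still have touch neurons. If the cells were lost or took another fate, even a working enhancer could give no signal. Extra worms would share that defect, and neither the common insertion site nor your glowing strains excludes it. I cannot say how often this happens, so check directly.

Co-stain for GFP and acetylated tubulin, which strongly labels touch neurons, using distinguishable secondaries. Examine about ten young adults per strain alongside a positive strain. Identify ALM and PLM by position and processes, and focus through the entire animal.

Where marked neurons contain GFP, enter "active." Where they look normal but lack GFP, enter "no GFP detected in marker-positive touch neurons of young adults." Where both signals are absent, enter "inconclusive; possible loss or alteration of touch neurons."

Worms can permeabilise poorly, so repeat any preparation with no staining anywhere. Follow persistent double negatives with a second marker and a fresh insertion. Give worm counts, and keep unresolved strains in the total tested.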